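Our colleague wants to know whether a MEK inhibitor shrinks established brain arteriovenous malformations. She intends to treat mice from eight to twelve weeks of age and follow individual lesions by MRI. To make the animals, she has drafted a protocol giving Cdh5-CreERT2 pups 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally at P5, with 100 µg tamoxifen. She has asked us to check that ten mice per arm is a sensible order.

The vector dose needs correcting before the group size can be judged. Although 1×10⁹ GC looks small beside gene-delivery doses, a malformation needs only a rare initiating event. She should expect nearly 60 lesions per brain and early deaths. Individual lesions would be hard to track, and the drug would be tested in a selected group of survivors.

She should work from the count she wants. Mean lesions per brain are roughly the dose divided by 1.6×10⁷ GC, so **3×10⁷ GC gives about two** and lets mice reach adulthood. That relation rests on little evidence and titres vary, so she should first pilot her lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording whole-brain counts and twelve-week survival. The pilot should also establish whether her MRI detects lesions only 300–500 µm across.

At the lower dose, about 85% of brains should contain a lesion. Assuming 80% survival, ten usable mice require 10/(0.80 × 0.85), or 15 Cre-positive pups per arm, plus a margin. Pilot variability will show whether ten is enough.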